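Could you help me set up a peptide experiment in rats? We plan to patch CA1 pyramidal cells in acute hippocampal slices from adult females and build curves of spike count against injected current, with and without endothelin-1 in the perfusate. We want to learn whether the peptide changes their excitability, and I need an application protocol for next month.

Most people would reach for tens of nanomolar to get enough peptide into the tissue. Yet in pyramidal cells of the male mouse basolateral amygdala, 1 nM already eliminates evoked spikes, while 200 pM only reduces them. Less firmly, nanomolar doses there also narrow large vessels and unsettle recordings. The reason for the silence is unresolved, and vehicle controls cannot distinguish inhibition from a vascular disturbance.

Your rats could differ in sensitivity, receptor and even direction of effect, so use 200 pM as an opening dose and check it:

1. In a few fresh slices, collect baseline curves with a vessel in view.
2. Perfuse 200 pM, followed by 1 nM.
3. Throughout, log spikes, resting potential, input and series resistance, and vessel width.
4. If firing stops, inject more current and try washout. Tight binding means poor washout alone doesn't establish injury.

Begin at 200 pM, and extend to a conventional dose range once you see stationary tissue, healthy cells and recovery of any lost spikes.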